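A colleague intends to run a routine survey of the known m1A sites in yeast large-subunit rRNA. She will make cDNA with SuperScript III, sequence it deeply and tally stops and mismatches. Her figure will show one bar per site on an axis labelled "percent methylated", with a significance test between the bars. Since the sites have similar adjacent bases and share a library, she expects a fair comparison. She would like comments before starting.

Drawn as planned, the figure would show a methylation difference where there is none. SuperScript III yields roughly the right value at 25S position 645 and a much lower one at 2142, although the two are methylated equally. Sharing a library does not remove the discrepancy, and it appears to persist despite similar adjacent bases. A significant test would establish only that the signals differ.

She should calculate each bar as stops plus mismatches over all reads arriving at the site, whether they end there or go on. The axis should read "stop and mismatch signal", and the legend should present each value as a plausible lower limit on the methylated fraction.

If she needs to argue that methylation differs, she should purify 25S rRNA from each of the two single methyltransferase knockouts. This leaves one m1A site per sample, so its identity survives digestion to nucleosides. Each preparation should be both sequenced and assayed by LC-MS with an isotope-labelled standard. She can then form the between-site ratio once from the signals and once from the measured methylated fractions. Disagreement larger than the measurement error means that the sites are not detected alike.

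Is this sure to work? She can rely on the paired measurements to test for unequal detection in those preparations, and "weaker signal" accurately describes a shorter bar. The lower limit is a sensible starting interpretation and carries no guarantee. If she hopes to substitute a synthetic standard curve, the response is roughly linear within a short synthetic template, but its transfer to native rRNA is not established even with a matching sequence. Any attempt would need checking against LC-MS.

She should go ahead with the survey, relabel the axis, and book the mass spectrometry if her conclusion requires ranking the sites by methylation.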